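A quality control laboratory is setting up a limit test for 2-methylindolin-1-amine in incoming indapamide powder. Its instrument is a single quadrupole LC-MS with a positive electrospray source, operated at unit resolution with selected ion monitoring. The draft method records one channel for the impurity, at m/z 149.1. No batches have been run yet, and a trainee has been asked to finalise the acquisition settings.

Add a channel at m/z 147.1 and treat it as the provisional primary signal, keeping 149.1 for support.

Question 1. Why is the drafted channel insufficient?

This amine is easily dehydrogenated and may be detected chiefly as [M+H−2H]⁺. Monitoring 149.1 alone could miss a low-level impurity, and an unrecorded channel cannot be recovered afterwards.

Question 2. How should the trainee settle the final settings?

The size of the benefit is unknown and may depend on the source. The trainee should acquire a full spectrum of newly prepared standard with minimal in-source fragmentation, then compare both channels in indapamide spiked at the limit. Reproducible signal-to-noise ratio decides between them. Response and channel ratio must hold across levels, lots and the run, although the minor channel may disappear near the detection limit.

Question 3. Would a high-resolution instrument make chromatographic confirmation unnecessary?

No, because the oxidised impurity 2-methylindol-1-amine protonates to the same exact mass, 147.0917. The peak must elute with the aminoindoline standard, and both compounds should be injected if possible to demonstrate separation.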